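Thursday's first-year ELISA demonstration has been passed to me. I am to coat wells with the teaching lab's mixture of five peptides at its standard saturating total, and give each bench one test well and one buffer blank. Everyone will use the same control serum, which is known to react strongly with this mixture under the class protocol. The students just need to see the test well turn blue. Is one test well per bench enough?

Five peptides in one well would make me pause if I were screening unknown sera. When peptides split a fixed coating total, the signal is generally lower than the serum's best peptide would give, and borderline positives can be missed. How much that matters varies from one lab to the next. For a screen, I would pick the strongest peptides and check the mixture, with a cutoff of its own, against separate wells using the same sera.

Here, though, there is only one serum, and its strong reaction is with this very mixture. Whatever signal is lost through sharing the well is already included in what we know about it. There are no weak positives to find, and nobody will be estimating sensitivity. Even if one peptide alone gave a deeper blue, the students would learn nothing more from it.

So I will coat and block as the class protocol says, and aliquot the control serum at its usual dilution. Each bench gets one test well and its blank.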